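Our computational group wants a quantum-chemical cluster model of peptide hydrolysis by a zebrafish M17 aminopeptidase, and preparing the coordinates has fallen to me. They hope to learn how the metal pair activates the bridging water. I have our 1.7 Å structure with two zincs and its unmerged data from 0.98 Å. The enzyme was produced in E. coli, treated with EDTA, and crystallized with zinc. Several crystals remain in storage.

Every calculated barrier will depend on those two atom labels, which seem to rest on the crystallization recipe. Manganese from the expression host can persist at both sites after that treatment, though its frequency isn't established. It would refine tolerably as zinc and give an anomalous peak in our dataset. I could end up handing over a manganese site squeezed by zinc restraints.

So I'll first back-soak a stored crystal and check its fluorescence at 5.90 keV for manganese and 8.64 keV for zinc. Most importantly, I'll collect from it at 0.98 and 1.305 Å, spanning zinc's edge and preserving Friedel differences. With model-phased anomalous maps cut to equal resolution, a long-to-short peak ratio near 0.2 supports zinc. A ratio near 1.6 supports manganese if the spectrum agrees, and an intermediate one may mean both.

I'll cut the cluster after re-refining with the supported element. Meanwhile, I can compare metal and sulfur peaks, request elemental analysis, and mark the coordinates provisional. Which metal operates in the fish needs separate evidence.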